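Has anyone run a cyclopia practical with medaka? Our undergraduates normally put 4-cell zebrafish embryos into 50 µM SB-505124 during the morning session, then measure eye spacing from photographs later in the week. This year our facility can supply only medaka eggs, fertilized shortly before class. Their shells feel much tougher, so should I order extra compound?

You need less compound and an afternoon session. Medaka dosed during cleavage tend to disintegrate, which would leave your class no eyes to measure. Keep the eggs in plain medium at 28 °C until they look like blastulae (stages 10–11, about 6–8 hours old). Then add 7.5 µM, with the shells on, and leave it in. Around two days after fertilization, expect missing somites, severe nervous system defects and frequent cyclopia. This timing has not been widely tested, so rehearse with one clutch and solvent controls before term.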